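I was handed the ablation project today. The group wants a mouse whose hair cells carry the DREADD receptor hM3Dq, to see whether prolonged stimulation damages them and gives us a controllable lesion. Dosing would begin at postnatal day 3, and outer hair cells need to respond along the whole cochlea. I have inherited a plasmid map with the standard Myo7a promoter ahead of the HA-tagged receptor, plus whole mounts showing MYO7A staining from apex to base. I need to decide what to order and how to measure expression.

An antibody image adds together every isoform the antibody recognizes, while a promoter fragment represents a particular transcription start. These whole mounts therefore cannot vouch for my plasmid. Its fragment belongs to canonical Myo7a, which is strong in inner hair cells but fades from weak in apical outer hair cells to essentially nothing in basal ones. Those basal cells probably make their MYO7A from another start site. If I kept this design, they would lack the receptor, and I might call them resistant.

So I will replace the promoter. I will order CAG, a loxP-flanked stop, the tagged receptor and polyA, and use Atoh1-Cre, checking which other cells it activates. Myo15-Cre begins around day 4, too late for our first dose, and prestin drivers also start postnatally.

This choice rests on general practice, so I need my own check. At day 3, I will image HA in all three turns with fixed settings, recording the positive fraction and HA intensity divided by MYO6 separately for inner and outer hair cells.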